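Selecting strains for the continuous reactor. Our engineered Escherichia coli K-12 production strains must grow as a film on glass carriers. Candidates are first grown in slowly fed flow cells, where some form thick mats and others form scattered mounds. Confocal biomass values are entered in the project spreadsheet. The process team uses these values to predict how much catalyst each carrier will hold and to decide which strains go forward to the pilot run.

1. Before supplying values, flush all channels equally at a raised flow. Slow feeding can leave unattached cells in view, so a strain that would wash out may appear usable.
2. Set the flush beforehand on spare channels of a firmly adhering strain, so that it clears drifting cells and spares established mats.
3. Revisit the same mounds afterwards to confirm attachment.
4. Stain with SYTO 9 and propidium iodide at normal flow, because retained cells may be dead.
5. Base predictions on retained, viable biomass, since raw totals flatter the poorest colonisers most.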